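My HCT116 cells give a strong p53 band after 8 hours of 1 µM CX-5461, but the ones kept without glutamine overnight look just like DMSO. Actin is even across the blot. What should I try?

Try 10 µM CX-5461. In HCT116 without glutamine, 1 µM can fail even to lower pre-rRNA, for reasons that are unclear, while 10 µM can restore both that fall and the p53 rise. I'd repeat it in both media with DMSO, 1, 3 and 10 µM CX-5461 or 10 µM nutlin-3 for eight hours, collecting RNA from parallel wells. Measure 47S pre-rRNA by qPCR against each medium's own vehicle, and take the lowest dose that moves both readouts. Nutlin blocks MDM2 directly, so it tells you whether the starved cells can still accumulate p53.

If the higher dose doesn't restore p53, there are three other explanations worth separating.

1. Ribosome production is already turned down. Nucleolar stress stabilises p53 when unused RPL5, RPL11 and 5S rRNA bind MDM2, and starved cells may have little assembly left to interrupt. Check with a 5-ethynyl uridine pulse, since slow processing can keep 47S high. Low starved labelling with a good nutlin response supports this. Try a shorter withdrawal of two to four hours, or titrate glutamine through 0.1, 0.5 and 2 mM.

2. The cells aren't making enough p53. This is less likely with only glutamine missing, but actin is too long-lived to reveal a slowdown. A weak nutlin response points here, and a ten-minute puromycin pulse followed by an anti-puromycin blot will check translation. Milder withdrawal is again the fix.

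3. Fewer cells are in S phase. CX-5461 also activates p53 through topoisomerase II poisoning and replication stress, so arrested cells can respond less. Check EdU incorporation and γH2AX, and try 5 nM actinomycin D or 1 µM BMH-21, which depend less on DNA damage. Glutamine withdrawal blunts those too, so titrate each.

Include a starved pair given 2 mM glutamine two hours before drug or DMSO, since a restored band would show that the effect is reversible. Use the same dialysed serum in both media, and seed for similar density at treatment.

If 10 µM brings p53 back, DNA damage could be contributing. Check γH2AX and whether RPL5/RPL11 knockdown removes the response before calling it nucleolar stress.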